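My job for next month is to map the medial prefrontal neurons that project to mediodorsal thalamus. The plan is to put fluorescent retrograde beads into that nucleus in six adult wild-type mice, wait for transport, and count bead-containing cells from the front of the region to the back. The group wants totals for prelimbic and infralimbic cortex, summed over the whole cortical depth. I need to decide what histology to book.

I should start with what decides whether a cell gets labeled. Had I been given Ntsr1-Cre mice and a cortical AAV injection, I would be relying on Cre as a proxy for projecting to thalamus. In prefrontal cortex, that works reasonably well for some groups, while others get layer 5a cells that supply the accumbens. I would have to look up the founder, stain the reporter and layers, and see for myself which of the two targets held the axons.

But these mice are wild type, and the beads go into the thalamus. A cortical neuron acquires them through its terminals at the deposit, so the projection itself selects my cells. If some lie in layer 5, they belong in the total just as the layer 6 cells do. Layer markers would not change any count I have been asked for.

That leaves the ordinary check that each deposit sits within the mediodorsal nucleus. I'll book routine sectioning with a nuclear counterstain, drop any misplaced injections, and count labeled cells at every depth.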